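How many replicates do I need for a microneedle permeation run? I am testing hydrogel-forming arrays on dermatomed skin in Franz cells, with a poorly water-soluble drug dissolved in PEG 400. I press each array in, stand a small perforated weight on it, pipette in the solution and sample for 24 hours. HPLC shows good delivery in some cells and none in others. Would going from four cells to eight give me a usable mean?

The telling detail is the loose weight under a pool of PEG 400. The hydrogel barely swells in that solvent and needs water from the skin. A weight can let the needles slip out before they swell, so they deliver nothing, and extra cells would only repeat the fault.

Let the cell's clamp hold the array instead. Attach the skin beneath a steel spacer ring about 0.5 mm thick, which surrounds the array and leaves room for swelling. With the skin on dental wax, press the array in for 30 seconds. Cover ring and array with a rigid, open steel grid, set the donor chamber on top, and clamp everything to the receiver. Only then add about 1 mL of solution and seal. Start sampling by 15 minutes, and include needle-free controls.

When you dismantle, look for swollen, embedded needles. Unswollen needles and an imprint in a zero cell mean that the array came out. This arrangement has had only limited testing, so try the spacer with your own backing thickness before settling on replicate numbers.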